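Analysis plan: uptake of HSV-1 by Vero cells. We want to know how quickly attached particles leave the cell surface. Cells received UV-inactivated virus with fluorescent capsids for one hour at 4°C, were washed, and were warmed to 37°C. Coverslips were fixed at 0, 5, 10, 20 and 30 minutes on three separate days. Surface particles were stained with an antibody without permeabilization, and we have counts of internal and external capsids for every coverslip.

Cold binding followed by warming to 37°C falls short when samples must represent single stages of viral gene expression, because much of that timing variation apparently arises after genomes enter the nucleus. Such experiments benefit from 39°C and a multiplicity near 20. Here the virus is inactivated and we count incoming particles, so variation in expression onset cannot blur the measurement. The usual design stands. We will take warming as time zero, divide internal capsids by total capsids, plot that fraction against time, and report the half-time of uptake with its variation between days.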